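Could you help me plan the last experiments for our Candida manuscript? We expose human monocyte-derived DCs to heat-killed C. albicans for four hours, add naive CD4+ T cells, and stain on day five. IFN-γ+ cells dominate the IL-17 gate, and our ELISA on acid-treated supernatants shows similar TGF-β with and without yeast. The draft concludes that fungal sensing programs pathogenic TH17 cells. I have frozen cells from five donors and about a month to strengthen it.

Spend the month testing whether the phenotype survives longer DC priming, because it may reverse. Dectin-1-driven TGF-β activation requires integrin β8, which appears around 8 h and peaks around 16 h. T cells added at four hours begin differentiating before active TGF-β can hold back IFN-γ. Your ELISA cannot reveal this, since acid treatment makes it measure latent and active TGF-β together.

1. Run the decisive comparison. Prime each donor's DCs for 3 h and 48 h, keeping unstimulated controls. Co-culture 1:1 with naive T cells for five days, then restimulate.
2. Use reporter cells to follow active TGF-β across priming, including both moments of T cell addition. This tells you whether you waited long enough, as 48 h is not an established optimum.
3. Supplement parallel 3 h co-cultures with active TGF-β1 at 20 ng/ml. If its absence explains your result, co-producers should drop to roughly a fifth of IL-17+ cells.
4. Treat parallel 48 h co-cultures with anti-TGF-β receptor II at 5 µg/ml. Expect a rebound to roughly two thirds.
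5. Calculate double-positive cells divided by all IL-17+ cells. Show total IL-17+ frequency too, since it can stay flat while the phenotype flips.
6. Sort IL-17+ cells and compare the non-pathogenic markers IL10, MAF and PTGDS with the pathogenic markers IFNG, TBX21, IL1R1 and CXCL3. GM-CSF separates them less well.
7. Should co-producers still dominate at 48 h, examine type I interferon. Blocked signaling and excess IFN-β both prevent TGF-β activation, and excess also reduces total IL-17+ frequency.

The expected sizes rest on few donors from one laboratory, so rely on your paired controls. Live yeast would need a separate time course, and markers cannot establish pathogenicity in vivo.

Meanwhile, change the draft to: “After 4 h of priming, DCs induced predominantly IFN-γ+ TH17 cells, possibly because T cells were added before TGF-β activation.”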